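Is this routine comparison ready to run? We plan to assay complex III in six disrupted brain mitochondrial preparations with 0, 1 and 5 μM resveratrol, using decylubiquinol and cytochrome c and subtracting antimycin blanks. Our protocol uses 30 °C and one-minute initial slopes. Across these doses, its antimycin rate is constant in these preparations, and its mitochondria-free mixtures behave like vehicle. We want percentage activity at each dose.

A compound capable of donating electrons, in an assay that depends on subtracting a blank, does invite a question. It may compete for substrates, so that the blocked reaction no longer represents the background of the active one. With more concentrated resveratrol, the antimycin rate can rise under an unchanged total, probably through a side reaction, and the difference then mimics inhibition.

For that to mislead you, though, the compound has to move the background. Yours stays constant over the whole range, and the mixtures without enzyme don't respond either. Those are the conditions under which ordinary subtraction is adequate.

Run it as written. Subtract each antimycin slope from its total, express the result relative to that preparation's vehicle, and summarise across the six preparations.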